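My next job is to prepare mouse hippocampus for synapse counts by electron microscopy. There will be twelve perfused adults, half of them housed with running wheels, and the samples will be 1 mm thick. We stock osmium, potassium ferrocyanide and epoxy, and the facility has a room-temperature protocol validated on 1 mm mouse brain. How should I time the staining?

I'll be putting stained blocks into a second solution that works its way in from the faces. If that takes long enough, the outside can be depleted before the inside is treated. Ferrocyanide can do this to osmium in large blocks, where a long soak risks a faded or crumbling edge and a quick one risks a dull core. Either would make me miss synapses.

That conflict needs a long path to the centre, though, and becomes an issue above about 1 mm. My samples are the size for which the usual 90-minute bath is meant, and the facility's validation matches both tissue and thickness. I am scaling nothing up, so there is no new duration to establish. I'll follow that protocol from start to finish, with its stated ferrocyanide time and any later osmium, for all twelve animals.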